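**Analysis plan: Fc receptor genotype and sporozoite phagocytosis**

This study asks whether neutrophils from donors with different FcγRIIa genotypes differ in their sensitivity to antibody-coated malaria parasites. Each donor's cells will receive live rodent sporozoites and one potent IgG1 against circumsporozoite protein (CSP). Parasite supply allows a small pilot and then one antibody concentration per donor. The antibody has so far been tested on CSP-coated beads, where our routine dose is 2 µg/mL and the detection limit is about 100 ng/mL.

The genotype comparison requires a dose below saturation. Our routine bead dose probably overshoots, since live sporozoites can be taken up well with around a hundredth as much antibody or less. It could hide donor differences and also damage parasites directly.

The pilot will therefore use six fivefold steps from 125 to 0.04 ng/mL on live sporozoites, alongside no-antibody wells. The true midpoint is not established, so we will shift the series if necessary, checking viability before going higher. All donors will then be tested near that midpoint, with volume and parasite count unchanged.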